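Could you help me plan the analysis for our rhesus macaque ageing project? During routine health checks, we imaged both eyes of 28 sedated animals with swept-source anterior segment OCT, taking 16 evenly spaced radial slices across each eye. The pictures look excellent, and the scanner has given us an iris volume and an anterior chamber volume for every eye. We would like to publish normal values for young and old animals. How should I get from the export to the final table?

Go back to the images first, because the exported iris volumes are probably too low. Pigment weakens the light before it reaches the iris root, and the pupil margin blends into the lens. Software tends to leave out both, even in excellent pictures, and repeat scans repeat the omission.

1. Display the outlines on every slice, with the animal's age hidden. Extend the iris root to its junction with the ciliary body. Spend most of your effort here, since this error is usually the commonest and peripheral tissue contributes most to volume.
2. Carry each iris outline to the pupil margin and to the outer border of the posterior pigment epithelium.
3. Put the angle recess at its true apex. A point placed back on the ciliary body inflates the chamber.
4. Fix the anterior lens surface wherever the line strays.
5. Ask a second reader to check the tracings, especially at the root, where even experts are uncertain.
6. Recompute both volumes as V ≈ (π/16) Σ(A × r), summing over your 32 half-slices. A is the outlined area in mm², and r is the distance in mm from its centroid to the scan axis, giving V in µL.
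7. Reopen any eye whose iris became smaller or whose chamber changed by more than a few percent.
8. Average the two eyes of each animal and tabulate the corrected values by age group.

In older humans, expect automatic readings to miss about 7-10% of the iris and overstate the chamber by about 1%. That guidance has a narrow basis and may not transfer to macaques or your software. If tracing everything is impractical, correct a subset spanning both ages and a range of angle widths. Use the corrected-minus-automatic differences to estimate your own offset and its spread, and mark any values adjusted this way as estimates.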